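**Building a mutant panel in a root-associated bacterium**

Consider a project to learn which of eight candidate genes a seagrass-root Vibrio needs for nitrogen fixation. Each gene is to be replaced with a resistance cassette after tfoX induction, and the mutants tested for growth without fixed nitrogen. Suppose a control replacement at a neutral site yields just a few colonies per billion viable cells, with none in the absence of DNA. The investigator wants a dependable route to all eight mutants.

At this frequency, some replacements may fail by chance, so work on transformation first. Competence requires QstR as well as TfoX, and a host that responds feebly to tfoX may be limited by QstR. Repeat the neutral replacement in independent cultures, inducing tfoX in some and both genes in others. Include a sample without DNA and a highly transformable strain. Express each result as resistant colonies divided by viable cells. This comparison suits low, measurable yields, as little benefit is expected where yields are already high or absent. If co-expression raises the frequency substantially, use it to build all eight mutants.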